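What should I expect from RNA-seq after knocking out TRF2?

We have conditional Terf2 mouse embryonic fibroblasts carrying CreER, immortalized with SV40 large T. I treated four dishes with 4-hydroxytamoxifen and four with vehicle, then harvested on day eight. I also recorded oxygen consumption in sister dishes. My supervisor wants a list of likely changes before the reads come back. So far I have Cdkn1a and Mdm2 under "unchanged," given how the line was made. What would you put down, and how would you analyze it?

The usual reasoning is that large T blocks p53, so its targets cannot move. The flaw is that your cells should still have the gene and make the protein. Enough inhibition to immortalize a line need not be enough to contain eight days of signaling from uncapped chromosome ends.

Move Cdkn1a to "clearly up," possibly among your top hits, and put the p53 target set beside it. List Mdm2 as up too, with less certainty about how far. Expect proliferation to stop. Then work through these steps.

1. Check the line's records or genotype to establish that Trp53 is intact. Genetic loss would change the prediction.
2. Confirm that TRF2 and its partner RAP1 have declined. Plate a colony assay as well, since cells that escaped deletion can take over a dish and dilute the response.
3. Measure Cdkn1a and Mdm2 by quantitative PCR against the vehicle dishes to learn the size of the effect in your line.
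4. Rank all genes by their signed differential expression statistic, and test for enrichment of the Hallmark p53 set and a senescence set. Look for Mdm2 and Gdf15 to agree with Cdkn1a, which can rise without p53.
5. Do this before explaining any absent effect by large T. If p53 targets are up while mitochondrial genes are flat, you cannot say the pathway was off. Confirm such negatives in nonimmortalized cells if possible.
6. Divide oxygen consumption by citrate synthase activity, a proxy for mitochondrial mass. These cells enlarge, so respiration per cell can rise simply because each contains more mitochondria.

The evidence for this prediction is narrow, so give your supervisor directions without fold changes. Large T may still dampen the response, which matched primary cells would reveal, and proving p53 dependence would require removing p53.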